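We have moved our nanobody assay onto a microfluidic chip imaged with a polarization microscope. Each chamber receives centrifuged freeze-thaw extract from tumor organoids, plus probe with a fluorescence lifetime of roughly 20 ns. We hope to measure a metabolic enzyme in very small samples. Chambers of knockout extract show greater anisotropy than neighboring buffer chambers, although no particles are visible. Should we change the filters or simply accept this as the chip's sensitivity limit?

Leave the filters for now and treat the extract. Invisible DNA and RNA remain after spinning and can slow probe rotation in a chip just as in a plate. Before centrifuging, incubate with a Benzonase-type nuclease and 5 mM MgCl2, without EDTA, initially for 90 minutes at 37 °C. Image treated knockout extract beside a no-enzyme incubation and buffer to see what you gain. Digest until the baseline stabilizes, checking by blot that your target stays soluble and intact. Pursue optics only for what remains, and determine sensitivity with digested material.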